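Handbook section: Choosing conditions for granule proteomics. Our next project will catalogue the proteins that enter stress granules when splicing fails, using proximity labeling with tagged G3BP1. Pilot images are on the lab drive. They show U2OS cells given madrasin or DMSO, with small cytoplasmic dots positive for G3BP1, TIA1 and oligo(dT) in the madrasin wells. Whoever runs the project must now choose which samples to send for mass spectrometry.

The pilot identifies the dots only by markers that several assemblies share, and it includes no stressed cells. Madrasin puncta differ from canonical stress granules, so the catalogue could describe the wrong structure.

1. Stain for eIF3b, eIF4B and RPS6 beside an arsenite control, and score each by line profile. Canonical granules concentrate all three, whereas madrasin puncta lack them.
2. Separately test cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and blot for phosphorylated and total eIF2α. Madrasin puncta resist both drugs and form without extra phosphorylation. Judge the results together, since noncanonical granules can fail individual tests.
3. Image DMSO and drug wells with and without arsenite (0.25 mM, final 30 min), including pladienolide B. Splicing inhibition suppresses canonical granules, which only a challenge reveals, so there may be few left to label.
4. Choose the samples afterward. Use arsenite alone as the canonical reference, and name madrasin samples "stress-like granules". Do not attribute their contents to failed splicing, because that link is unproven.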